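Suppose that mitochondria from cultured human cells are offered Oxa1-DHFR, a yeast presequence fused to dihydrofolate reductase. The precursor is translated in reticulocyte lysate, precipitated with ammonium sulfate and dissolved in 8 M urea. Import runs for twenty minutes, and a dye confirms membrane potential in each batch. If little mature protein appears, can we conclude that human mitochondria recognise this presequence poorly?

Depolarised organelles are the usual suspect, but the dye addresses that. The inference also assumes that preparation removes nothing the assay needs. Harsh handling tends to take away lightly attached helpers, whose absence then looks like a biological limitation. Heart tissue harvested repeatedly with protease in serum-free medium can seem exhausted, for example, probably because the enzyme has stripped the coating that emerging cells grip.

The helpers here are targeting factors in the lysate. With yeast mitochondria, precipitation and urea reduce import driven by strong presequences such as Oxa1, probably by removing these factors. For human mitochondria this is only a suspicion, but recognition could be underestimated.

Before concluding anything, split one translation. Denature half, and keep half in undiluted lysate, adding it directly to prewarmed, energised mitochondria. Treat both imports with proteinase K, include controls without potential, and compare protected mature signal relative to input. If the preparation is responsible, the untreated half should import better. Keep strong-presequence precursors in their lysate by default, and adopt urea only where this comparison shows a gain.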